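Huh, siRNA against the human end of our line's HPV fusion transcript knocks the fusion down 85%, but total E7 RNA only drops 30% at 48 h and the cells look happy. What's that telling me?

Most likely, much of your E7 RNA lacks that human sequence. Taken at face value, the targeted fusion supplies only about a third of it (30/85). The rest could come from other integrated copies, episomes, or differently spliced or polyadenylated transcripts from the same locus. With 70% remaining, happy cells are expected.

Alternatively, the 85% could overstate the loss of the E7 portion if cleaved fragments linger. Check with junction-spanning primers and a second siRNA.

Next, run an E7 siRNA alongside at 10 to 20 nM, blot for E7, p53 and p21 at 72 hours, and follow growth for six days. If only that one arrests them, other transcripts are sustaining the cells, and 3' RACE from E7 should identify them. If neither does despite losing E7 protein, question the line's dependence.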